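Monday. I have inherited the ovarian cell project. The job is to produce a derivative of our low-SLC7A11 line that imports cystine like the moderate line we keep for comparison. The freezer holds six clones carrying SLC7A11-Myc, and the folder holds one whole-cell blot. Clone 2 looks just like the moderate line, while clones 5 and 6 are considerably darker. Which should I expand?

Clone 2's band comes from a transgene, whereas the comparator's is endogenous. Even at moderate levels, added SLC7A11 tends to transport less for its abundance, probably because other transporters compete for SLC3A2, its escort to the surface. So 5 and 6 may be better candidates. The evidence is too sparse for me to guess the deficit. I'll thaw all six, measure linear-range [14C]cystine uptake in unstressed cells beside the parent and comparator, and expand whichever matches the comparator's background-subtracted counts per cell, even if its lane looks overloaded.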